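An immunologist might reasonably assume that two T cell receptors giving equal overnight responses are equally sensitive. But the activation marker builds towards a ceiling, allowing the weaker receptor to draw level. A difference that is plain at four hours can be invisible by morning.

Gene researchers face something similar when they block protein synthesis to learn which transcripts depend on it. Some lag at first and then recover, probably helped by stress signals and missing repressors, so they later appear independent. In each case, a real contrast has a limited life.

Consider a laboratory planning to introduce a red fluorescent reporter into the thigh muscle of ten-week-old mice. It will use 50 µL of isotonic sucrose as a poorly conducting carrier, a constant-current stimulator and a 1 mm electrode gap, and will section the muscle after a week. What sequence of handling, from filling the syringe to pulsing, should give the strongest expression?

This plan also depends on a contrast that ongoing processes can level. The injected region must conduct less well than ordinary muscle for the same current to produce a larger field. Like the lagging receptor or transcript, it catches up, here probably because ions move in and fluid moves away. The stakes differ, though: a late assay hides a difference, whereas a late pulse delivers less DNA.

No analogy supplies the deadline. In mouse muscle, even this large bolus loses about 40% of its effect on conductance in a minute, and all of it in five. One minute also costs about half the expression. Fill the syringe, fit electrodes to its needle, measure baseline conductance and arm the stimulator with twofold voltage headroom. Then inject and pulse without any pause for the DNA to spread.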